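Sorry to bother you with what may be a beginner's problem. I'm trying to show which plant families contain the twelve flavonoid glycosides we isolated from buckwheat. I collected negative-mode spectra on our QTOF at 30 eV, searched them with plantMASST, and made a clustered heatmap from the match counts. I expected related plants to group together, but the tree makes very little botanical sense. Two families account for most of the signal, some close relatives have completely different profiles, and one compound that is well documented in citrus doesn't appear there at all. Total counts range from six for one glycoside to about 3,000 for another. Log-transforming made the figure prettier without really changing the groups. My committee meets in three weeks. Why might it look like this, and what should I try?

Most likely your heatmap reflects what has been deposited more than botany. Match counts depend on how many files each family has, and logging doesn't remove that bias. Check whether your two dominant families are also the best sampled. Then divide matching files by the negative-mode MS/MS files available per family, counting each file once. Show families with fewer than about ten files as insufficiently sampled.

Uneven methods are the next suspect. Relatives may differ in tissue, extraction or polarity, so color the tree by dataset and see whether that explains the groups. For citrus, check that negative-mode files exist, then look for your precursor in a few. A peak without MS/MS could never match. If it was fragmented, try spectra at 10, 20 and 40 eV. Searching positive-mode spectra should also widen coverage.

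Finally, plantMASST scores simplified spectra, which may inflate some counts. Before recounting, fetch every hit's raw spectrum by its universal spectrum identifier and recompute the cosine using all peaks. Require about 0.7 and four or five matched peaks, inspect ten borderline mirror plots, and check how many hits each glycoside loses. Survivors among the 3,000 may still include isomers, since glycosides at 30 eV often give mostly the aglycone ion, so report indistinguishable isomers together.

For your committee, I'd plot detection fractions beside an accepted phylogeny, with file and study counts. If coverage is too thin, show detections alongside LOTUS literature records. Even perfect data on twelve flavonoids would be unlikely to recover plant relationships.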